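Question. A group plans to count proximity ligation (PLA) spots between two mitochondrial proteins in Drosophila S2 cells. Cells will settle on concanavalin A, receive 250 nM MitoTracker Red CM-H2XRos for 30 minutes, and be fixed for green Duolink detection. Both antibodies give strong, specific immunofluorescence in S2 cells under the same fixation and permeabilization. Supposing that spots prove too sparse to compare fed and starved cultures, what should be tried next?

Model answer. One would ordinarily doubt that the antibodies recognize the fixed fly proteins, but the immunofluorescence answers that.

Notice instead that the cells are exposed to something the count does not require. When two methods are stacked on one sample, the earlier can weaken the later, and adjusting the later method's own reagents may never reveal the source of the trouble.

The dispensable ingredient is the mitochondrial dye. If it suppresses spots, the group could abandon a usable assay or decide that the proteins seldom meet. Its uptake also follows membrane potential, which starvation may change, so the two cultures might not suffer equally.

At 500 nM for 30 minutes, this MitoTracker can lower green Duolink counts. The evidence is thin and the cause unknown, so interference at half that dose in fly cells is only a suspicion. Test it by processing stained and unstained coverslips together for both cultures, imaging whole-cell stacks identically. Fractional loss is one minus the ratio of stained to unstained spots per cell. If the dye is responsible, omitting it should raise counts, whereas equally sparse counts would point elsewhere. Unless any loss proves small and similar in both cultures, count only dye-free coverslips. Stain parallel ones for localization and mitochondrial content, measuring content by immunofluorescence instead if potential differs.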